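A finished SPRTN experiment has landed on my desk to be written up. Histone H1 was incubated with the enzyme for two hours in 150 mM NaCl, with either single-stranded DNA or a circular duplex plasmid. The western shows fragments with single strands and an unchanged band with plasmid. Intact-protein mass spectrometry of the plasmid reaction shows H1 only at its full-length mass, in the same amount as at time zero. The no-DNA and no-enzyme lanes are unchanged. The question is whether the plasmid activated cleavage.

The full-length mass at the end of the plasmid reaction is the detail that settles this. An unchanged H1 band can mislead when SPRTN removes only about 2 kDa from the C-terminus, as it tends to with short blunt duplexes. The shortened protein still binds most antibodies and can run with the original. With only the blot, I would want a dye at that tip to reveal the released peptide.

Here, though, a loss of that size would be obvious in the mass spectrum, and the amount of full-length H1 has not fallen. The band looks intact because the protein is intact. The single-stranded reaction shows that the enzyme works, so I have no reason to make a labeled substrate or repeat the experiment.

I will quantify the blot as usual, present the spectrum beside it, and write that this plasmid did not detectably activate H1 cleavage in two hours at 150 mM NaCl. I will keep the claim to that DNA and buffer, because length, topology and salt can change the answer.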